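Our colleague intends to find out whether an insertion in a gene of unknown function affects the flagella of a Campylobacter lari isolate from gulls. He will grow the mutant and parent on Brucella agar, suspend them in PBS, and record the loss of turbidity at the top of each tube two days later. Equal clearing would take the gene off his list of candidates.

The plan could discard a mutant whose flagella are only partly impaired. In C. jejuni NCTC 11168 grown on Mueller-Hinton (MH) agar, the cjridA knockout reproducibly falls between its parent and an aflagellate strain when read at 24 hours in MH broth with 0.002% Tween-20. PBS, plain MH and a 48-hour reading seem to miss this, although the support for that is casual observation. Whether the recipe transfers to C. lari is an open question, so he should take it as his default and compare conditions, which costs only extra tubes.

1. Grow the parent, the mutant and an aflagellate control, preferably from the same background. Use MH agar if they grow well on it, because the recipe is not established for other growth media.

2. Split each culture among PBS, plain MH and MH with 0.002% Tween-20, adjusting to an OD600 of 1.0.

3. Dispense 5 mL into separate glass tubes for about 2, 6, 24 and 48 hours. Sampling disturbs a tube, so each time needs its own.

4. Remove the top 1 mL from each and measure its starting OD600.

5. Leave the remainder undisturbed in air at room temperature, then measure the top 1 mL at the assigned time.

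6. Calculate autoagglutination as 100 × (starting OD600 − final OD600)/starting OD600.

7. Check that the parent settles and the aflagellate control stays suspended. This is necessary, but does not guarantee that an intermediate defect will show.

The early tubes matter. Tween-20 might weaken adhesion enough to expose a difference in rate, but both strains might simply finish settling in plain media before anyone looks, in which case an earlier reading could suffice.

If PBS or plain MH separates mutant from parent, he should keep it and read when the gap is clearest. If only Tween-20 does, he should adopt it and confirm by complementation. If nothing does, he should judge the flagella by microscopy and motility, including MH agar, since the cjridA motility defect vanishes on Brucella and brain heart infusion agar.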